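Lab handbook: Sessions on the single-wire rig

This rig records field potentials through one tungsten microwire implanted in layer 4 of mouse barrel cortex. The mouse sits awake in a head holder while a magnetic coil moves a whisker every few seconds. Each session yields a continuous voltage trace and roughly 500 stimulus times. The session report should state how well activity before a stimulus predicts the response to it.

Most people first try onset voltage plus the ratio of 1–5 Hz to 1–50 Hz power. That band comes from anesthesia and can miss a third of the predictable variance.

1. Withhold 30% of trials so that tuning cannot inflate the score.
2. Using two prestimulus seconds, vary the numerator's lower edge from 1 Hz and its upper edge from 5 to at least 40 Hz, because waking states differ well above 5 Hz.
3. Keeping onset voltage, select each session's band by five-fold cross-validation, since optima vary.
4. Report withheld variance explained with its band, because the score depends on it.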